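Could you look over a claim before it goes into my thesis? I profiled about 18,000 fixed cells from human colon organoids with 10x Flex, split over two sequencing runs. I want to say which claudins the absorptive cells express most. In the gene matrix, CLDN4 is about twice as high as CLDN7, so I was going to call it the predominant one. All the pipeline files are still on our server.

Hold that sentence until you have seen the counts for each probe. A Flex total usually adds three probe pairs, and one can outcount its partners a hundredfold or more. If CLDN7 relies on one probe while CLDN4 has three good ones, your twofold gap could appear without any excess of CLDN4 RNA.

Open the raw probe-by-barcode matrix and keep the called cells from both runs. Average each probe over all those cells, zeros included, and calculate r = probe mean / highest probe mean for that gene. Keep probes with r of at least 0.2, using the same list for both runs. For every cell, calculate gene value = sum of retained probe counts / number of retained probes, and then normalize. Check that each claudin's leading probe lights up the expected cells, because a strong signal can be off-target.

Now repeat the comparison, also with cutoffs of 0.1 and 0.3. This adjustment is not known to be more accurate, so show it beside the original totals. If the order changes, write that these data cannot rank the two claudins.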